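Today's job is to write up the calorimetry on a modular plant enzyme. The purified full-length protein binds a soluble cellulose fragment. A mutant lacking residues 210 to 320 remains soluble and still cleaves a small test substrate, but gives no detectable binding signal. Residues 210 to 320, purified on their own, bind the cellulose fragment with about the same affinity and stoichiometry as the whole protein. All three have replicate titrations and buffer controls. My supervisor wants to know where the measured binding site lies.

The piece that binds by itself has exactly the boundaries of the piece that was removed. That settles how I can read this mutant.

I would hesitate if my only evidence were loss of binding after a large deletion. Taking out over a hundred residues can disable a site next door, and neither good solubility nor surviving catalysis would exclude that. In that case I would need small deletions across the interval and its flanks, plus a fragment lacking the interval.

Here, though, the isolated piece contains neither flank and reproduces the binding of the whole enzyme. The site cannot belong to a neighbor that was absent from the cell of the calorimeter. Nor can the piece merely be holding two other domains apart, since it works without them. The components are purified, so I have no bridging partner to infer.

I will subtract the heats of dilution, fit the replicates as usual, and tabulate affinity and stoichiometry with their uncertainties. The report will say that the measured binding site lies within residues 210 to 320. That conclusion needs no further constructs.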